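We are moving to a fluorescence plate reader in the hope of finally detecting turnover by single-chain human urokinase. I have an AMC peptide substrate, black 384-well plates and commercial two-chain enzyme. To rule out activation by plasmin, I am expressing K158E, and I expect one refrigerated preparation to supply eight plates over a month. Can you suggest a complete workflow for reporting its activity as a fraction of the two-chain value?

Your largest risk arises before the plate is loaded. Despite resisting plasmin, K158E can be cleaved after residue 158, apparently by urokinase itself. Its activity can rise severalfold over a month at 4 °C, and a more sensitive reader cannot tell that signal from true zymogen turnover.

1. Protect the stock as soon as affinity purification and dialysis are finished, using PBS, pH 7.4, with 10 mM benzamidine.

2. Immediately before each plate, run one aliquot through size exclusion into buffer without inhibitor. Do any concentrating beforehand, while it is still protected. Keep clear of the benzamidine fractions, which would suppress the signal.

3. Start the assay at once at 37 °C, and throw away unused protein. Try 100 nM protein and 50 µM substrate, adjusting to stay in the reader's linear range. Include blanks, diluted two-chain enzyme and a free AMC calibration series.

4. Run reducing and nonreducing gels for every plate, because full-length two-chain enzyme passes through the column with the zymogen. Bands around 36 and 24 kDa after reduction signal activation. Bands around 38 and 20 kDa without reduction reflect cutting at Lys135/Lys136, which is not itself activating.

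5. Convert blank-corrected slopes into molar rates, v, and compute f = v / [kcat × E × S / (KM + S)]. Here f is the apparent active fraction, E is total enzyme concentration and S is substrate concentration. Measure kcat and KM with your standard on the AMC substrate, as chromogenic values will not transfer.

6. Graph f against stock age, beginning on purification day. An increase larger than replicate error calls for a new preparation, whatever the gels show. Give an upper limit if fresh protein reads the same as the blank.

7. To check for a foreign protease, purify a catalytic serine-to-alanine mutant identically and store it beside some K158E, both uninhibited. The inactive mutant should stay whole unless there is contamination. Tryptic peptides showing a cut after Glu158 support cleavage at the mutated site.

The evidence for K158E activation is still thin. Benzamidine has not been shown to protect for a full month or compared with frozen or acidic storage, so rely on step 6 to validate your own stock.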